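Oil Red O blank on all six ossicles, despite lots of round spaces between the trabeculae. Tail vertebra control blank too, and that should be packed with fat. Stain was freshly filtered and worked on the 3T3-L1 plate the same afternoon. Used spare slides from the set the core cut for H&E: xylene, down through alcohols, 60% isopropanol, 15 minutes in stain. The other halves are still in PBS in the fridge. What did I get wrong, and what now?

The lipid was gone before you stained. Those H&E spares were paraffin sections, and the alcohols and xylene used in processing dissolve fat, leaving empty spaces. That explains the blank vertebra, while your 3T3-L1 plate shows the stain is fine. Skipping dewaxing won't rescue them, so use the other halves for frozen sections.

1. Confirm that those halves never went through alcohol. If unfixed, fix them now in 4% paraformaldehyde overnight, though morphology may have suffered.
2. If still mineralized, decalcify in 10 to 14% EDTA at pH 7.4 for one to two weeks.
3. Sink them in 30% sucrose, embed in OCT and cut at 10 to 12 µm onto adhesive slides. Try about minus 25 to 30°C if the fat smears.
4. Air dry, rinse in water, dip in 60% isopropanol and stain for 15 minutes in fresh Oil Red O.
5. Differentiate briefly in 60% isopropanol, wash, counterstain with hematoxylin and use an aqueous mountant. Don't press the coverslip, since that displaces droplets.

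Run a fresh tail vertebra and one ossicle first, and tell the core that these must avoid ethanol and xylene.

If cryosectioning is troublesome, perilipin-1 immunostaining works on your remaining paraffin slides. It outlines adipocytes despite the lipid loss and distinguishes them from empty sinusoids.

If the vertebra stains but the round spaces stay negative with both methods, report them as non-adipocytic. If you implanted in Matrigel, they may be leftover gel, which can look just like fat on H&E.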